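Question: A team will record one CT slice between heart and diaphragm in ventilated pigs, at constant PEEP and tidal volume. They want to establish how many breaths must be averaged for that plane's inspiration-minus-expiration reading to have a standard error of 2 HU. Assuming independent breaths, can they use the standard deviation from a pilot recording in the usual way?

Model answer: The plane holds different tissue in the two phases, and exchanging the material sampled can bias a comparison. Pig lung here can become denser towards the hila by about 3 HU/mm, so caudal movement on inspiration makes the observed fall conservative. Evidence across laboratories is mixed, and anyone inferring tissue change should check the gradient.

This team, however, wants only the precision of the plane's own reading. An offset repeated in every breath moves the mean without changing the scatter, and any variation in that offset is already in the pilot's standard deviation, s. They can use n = (s/2)², rounded up. If s were 6 HU, nine breaths would suffice.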